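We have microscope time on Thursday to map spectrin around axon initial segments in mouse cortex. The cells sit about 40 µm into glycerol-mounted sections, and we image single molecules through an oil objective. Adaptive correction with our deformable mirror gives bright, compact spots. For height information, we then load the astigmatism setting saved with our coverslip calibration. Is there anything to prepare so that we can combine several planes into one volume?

Your astigmatism was chosen at the glass, but your cells are 40 µm deep. There, higher-order spherical aberration left after correction weakens ellipticity, even in glycerol, so z will read compressed. Recalibration cannot recover that sensitivity.

Before Thursday, simulate the point spread function at each working depth using your aperture and refractive indices. Refocus and subtract only the modes your mirror corrects. Increase the simulated astigmatism until the fitted width difference, wx − wy, follows your coverslip curve against z. Apply that amplitude after correction, and verify it with stage steps scaled for focal shift.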